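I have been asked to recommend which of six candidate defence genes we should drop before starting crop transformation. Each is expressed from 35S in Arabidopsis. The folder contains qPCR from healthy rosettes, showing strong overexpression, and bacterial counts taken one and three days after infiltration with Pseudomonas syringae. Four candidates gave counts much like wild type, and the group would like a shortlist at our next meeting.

Dropping those four means asserting that extra protein was present during infection and did nothing. My expression data come only from healthy plants, so I cannot say that yet. Within about a day of Pseudomonas infiltration, 35S output may fall, hold steady or rise. Infection may also induce the native gene until wild type has about as much transcript as my lines.

What I need most is a comparison with infected wild type at the times of the counts.

1. I will repeat the infection with wild type and at least two independent lines per candidate, including an untreated baseline and time-matched mocks.
2. I will harvest infiltrated leaves on days one and three, splitting the tissue between counts and expression assays. I will add a harvest at 14 to 20 hours, without assuming that earlier times are unaffected. We make no claim about distant leaves, so I can omit them.
3. I will measure transcript and protein, since synthesis and turnover could both change. The assays must detect native and transgenic products, and my references must be shown to stay stable during infection. Another 35S reporter will not serve.
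4. At each time, I will calculate retention as infected transgenic divided by mock transgenic, and overexpression as infected transgenic divided by infected wild type.
5. If I stain any GUS fusions, I will score midvein, secondary veins and mesophyll separately from 0 to 4, compare within each tissue, and confirm by fluorometry, because saturated stain can hide a decline.

The evidence for a decline is thin, and labs disagree for unknown reasons, so each construct needs its own check.

I can recommend dropping a candidate whose protein stays in excess while counts remain unchanged. If the excess disappears, I will list that gene as not yet adequately tested.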